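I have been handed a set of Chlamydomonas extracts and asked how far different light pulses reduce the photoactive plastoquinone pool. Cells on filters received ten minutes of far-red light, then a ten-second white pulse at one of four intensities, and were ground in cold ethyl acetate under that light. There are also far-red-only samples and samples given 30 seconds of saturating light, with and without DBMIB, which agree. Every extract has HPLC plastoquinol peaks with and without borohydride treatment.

The usual approach is to scale each sample between the far-red and saturating references, and its flaw is that it assumes stored plastoquinone stays unchanged. In Chlamydomonas, several minutes of moderate light can reduce more plastoquinone than the brief saturating reference does, probably through exchange with storage pools. DBMIB agreement would not rule that out.

So how long were these cells in reducing light? Each pulse lasted ten seconds, starting from the far-red state. That is shorter than the reduced reference itself, so the samples had no extra time to draw on stored plastoquinone. Pulses and reference probe the same rapidly accessible pool, and the ordinary scaling fits this job.

For each extract, I will divide the untreated plastoquinol signal by the borohydride-treated signal to get F, the reduced fraction of the total. Then I will calculate 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating values respectively. I will plot that against pulse intensity as percent reduction of the photoactive pool, with the usual error bars and a table of F values.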